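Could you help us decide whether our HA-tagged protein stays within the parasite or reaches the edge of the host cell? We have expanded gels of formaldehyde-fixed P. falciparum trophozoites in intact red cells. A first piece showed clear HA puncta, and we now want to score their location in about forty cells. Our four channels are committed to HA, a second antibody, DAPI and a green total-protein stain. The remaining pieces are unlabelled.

Scoring location requires visible borders, and your green channel can supply them. Use DyLight 488 NHS ester, 10 µg/mL, during the 2.5-hour secondary incubation, and include 3% BSA in that PBS solution. This traces the erythrocyte membrane, parasite surface and nuclear envelope. The customary protein-free PBS instead emphasises dense organelles, however well you blocked, leaving compartments hard to judge. After washing and re-expansion, score puncta against the outlines in individual slices. The effect has had little testing, so begin with sister pieces in each diluent and confirm that both cell borders appear.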